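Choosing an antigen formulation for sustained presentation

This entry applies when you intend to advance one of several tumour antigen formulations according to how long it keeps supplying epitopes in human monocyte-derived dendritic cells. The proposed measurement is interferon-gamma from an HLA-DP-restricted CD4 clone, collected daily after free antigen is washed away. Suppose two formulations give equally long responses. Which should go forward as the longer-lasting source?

Equal curves can conceal different supplies, because old complexes and new ones both stimulate the clone. Remove the standing display and measure what returns. In Epstein–Barr virus-transformed B cell lines, cold acid strips T cell-detectable epitopes from class II as well as class I, and the cells survive to present again.

Pilot mock treatment, one to three minutes, and 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. Neutralise with excess medium, wash and reculture with antigen available. Assess viability and recognition immediately and after two days. Go milder if cells die or fail to recover, and adjust the exposure if recognition survives it.

Then strip each formulation's culture at matched times after antigen withdrawal. Compare recovery using fixed samples, unstripped controls and responses below saturation.

A user asks, "Can I count on this working with my dendritic cells?"

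No. The evidence covers several HLA-DR epitopes and one HLA-DQ epitope from two viral proteins in those B cell lines. Use the mildest pilot treatment that gives survival, complete loss and return, then advance the formulation that restores recognition after the latest strip.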